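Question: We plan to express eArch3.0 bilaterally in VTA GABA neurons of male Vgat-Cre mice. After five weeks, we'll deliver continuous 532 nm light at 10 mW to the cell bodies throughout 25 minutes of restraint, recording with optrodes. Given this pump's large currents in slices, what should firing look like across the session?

Best answer: You're using a short response to forecast a long one. Living systems often respond less as a stimulus continues, probably because they adapt. Cells under mild, permanent stress, for instance, can lack the markers that a sudden stress produces, possibly because feedback damps them.

Your lasting stimulus is ion pumping, so firing may drop and then recover under the light. If behavior were then unchanged, you might wrongly dismiss these neurons.

Which pump holds up has to be learned by measurement. In these cells, eArch3.0 inhibition can wane within a minute, for unknown reasons, whereas eNpHR3.0 can stay effective for 30 minutes at about 10 mW. I'd switch to eNpHR3.0 and keep your light settings. Results differ between labs, so illuminate pilot mice for all 25 minutes. Express firing as a percentage of light-off firing during restraint, binning by seconds for the first minute and by minutes afterward. Late suppression should be about as deep as early suppression, and a drift toward 100% means the cells are escaping.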